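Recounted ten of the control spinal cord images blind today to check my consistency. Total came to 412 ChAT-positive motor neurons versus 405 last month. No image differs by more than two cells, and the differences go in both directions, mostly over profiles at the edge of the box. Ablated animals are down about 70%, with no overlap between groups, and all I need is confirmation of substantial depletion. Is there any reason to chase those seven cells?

No, leave them. Seven cells in about 400 is under 2%, and small differences in both directions at the box edge are ordinary counting noise. That can't affect a 70% depletion with no overlap between groups.

Keep the original counts, note that a blind recount of ten control images agreed to within 2% in total, and move on.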